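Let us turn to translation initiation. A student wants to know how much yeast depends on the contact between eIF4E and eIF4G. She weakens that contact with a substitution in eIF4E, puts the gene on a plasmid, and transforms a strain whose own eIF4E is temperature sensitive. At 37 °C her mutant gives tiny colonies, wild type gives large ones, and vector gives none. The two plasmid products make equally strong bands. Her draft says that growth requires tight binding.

The chromosome is still making eIF4E, and a specialist would ask where that protein goes. If it survives heating and holds on to eIF4G, it is a competitor.

At equilibrium, the mutant's share of bound partner is (M/Km)/(M/Km + R/Kr), where M and R are free mutant and resident concentrations, and Km and Kr are their dissociation constants. Raise Km and the share falls, however equal her bands look. Take R away and weak binding may be enough.

So she should shuffle the same plasmids into a deletion strain, confirm by blot that the resident protein is gone, and compare hosts at 37 °C. If her mutant recovers while a partly defective normal binder stays unchanged, suspect competition. Whatever defect remains is the mutant's own.

With proteins that assemble with themselves, retest the good growers too, since resident subunits can conceal defects. Labs have had mixed results, so run the comparison for your own protein. Until she does, she can claim only poor complementation in that background.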